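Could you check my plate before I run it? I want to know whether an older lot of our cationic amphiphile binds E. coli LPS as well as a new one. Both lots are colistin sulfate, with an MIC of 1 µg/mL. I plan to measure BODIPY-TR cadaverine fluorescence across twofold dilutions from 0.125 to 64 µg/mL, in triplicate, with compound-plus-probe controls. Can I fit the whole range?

Run the full series and fit each curve through its plateau. Subtract the fluorescence of LPS plus probe, then compare the half-maximal concentrations and their confidence intervals.

A narrower range would be sensible for surfactant-like monoamines. Their signal can fall from about twice the MIC, probably because released probe quenches itself in mixed micelles of compound and LPS. Both of your samples are colistin, however, a polycationic peptide that does not show this decline. Your upper doses help define the plateau, so keep them in the fit.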